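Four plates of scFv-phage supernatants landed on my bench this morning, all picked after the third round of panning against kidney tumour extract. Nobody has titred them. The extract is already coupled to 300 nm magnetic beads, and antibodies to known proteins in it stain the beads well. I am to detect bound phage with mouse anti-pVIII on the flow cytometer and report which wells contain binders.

What could make a well bright besides binding? Sheer phage output could, because a fraction of any phage will cling to the beads. Clearing away the liquid first leaves the whole antibody dose available to label them. Even a spin without washing can let background climb at high titres.

The important decision, then, is to remove nothing before the primary. Competition from unbound phage sounds harmful, but it probably mops up the excess while leaving binders detectable. That mechanism remains a guess.

Tonight I'll set up a pilot with scFv-less phage from 10^8 to 10^10/mL and a known binder, comparing early washing against none. If skipping it gives the steadier background and the binder shows, the plates follow.

For those, 100 µL of supernatant meets 40 µL of beads (about 200 ng protein) overnight at 4°C. I add anti-pVIII to 1 µg/mL, shake for an hour at room temperature, spin at 8,000 × g for 10 minutes and wash once with PBS. After secondary at about 4 µg/mL, I acquire 10,000 events. Geometric means reaching twice the control average count as provisional hits until tested on sections.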